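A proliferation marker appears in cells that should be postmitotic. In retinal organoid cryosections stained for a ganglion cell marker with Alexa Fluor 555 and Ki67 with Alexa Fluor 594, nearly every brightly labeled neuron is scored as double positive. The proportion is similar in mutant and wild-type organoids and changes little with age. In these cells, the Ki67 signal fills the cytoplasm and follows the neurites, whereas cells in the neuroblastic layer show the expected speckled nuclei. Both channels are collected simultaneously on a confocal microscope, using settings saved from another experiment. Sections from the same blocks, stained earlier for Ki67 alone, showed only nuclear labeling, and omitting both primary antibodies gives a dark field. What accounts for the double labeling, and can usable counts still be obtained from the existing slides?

The double labeling is almost certainly bleed-through of Alexa Fluor 555 into the 594 channel. Their emissions overlap substantially, so with simultaneous collection any bright neuron appears in both. That explains why the apparent Ki67 follows neurites and ignores genotype and age. Omitting both primaries cannot reveal this, because it removes the source.

The slides are probably usable, but need reimaging. Scan sequentially, exciting 555 at 543 or 561 nm and collecting a narrow band around 570 to 590 nm, then exciting 594 with a 594 nm line, if available, and collecting above about 620 nm. If both dyes must share a laser, use spectral unmixing with single-stained references, avoiding saturation.

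Check the settings on a section stained only for the ganglion marker with 555, which should leave the Ki67 channel dark. If it does but the double-stained neurites still glow, test for secondary cross-reactivity by omitting only the Ki67 primary. That fault would require restaining with cross-adsorbed secondaries.

Discard the original counts and score only distinct nuclear Ki67 within a labeled soma in single optical planes, blind to genotype. If separation remains poor, stain adjacent sections using 488 and 647.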